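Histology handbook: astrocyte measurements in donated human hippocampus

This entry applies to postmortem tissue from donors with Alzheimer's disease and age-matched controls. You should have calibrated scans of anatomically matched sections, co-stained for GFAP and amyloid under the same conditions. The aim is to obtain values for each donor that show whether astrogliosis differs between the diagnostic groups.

Standard practice is to report the GFAP-positive fraction of the entire hippocampus. However, weaker staining between plaques can offset dense patches around them, even placing diseased tissue below controls.

1. Trace the hippocampus and its subregions, because neighboring areas can change in opposite directions.
2. Segment all 8-bit scans with a single threshold, so that donors are comparable.
3. Choose a minimum object size on trial scans that drops most solitary astrocytes but preserves aggregates, then lock it. The starting value of 1400 µm² comes from 40 µm mouse sections at 10×, and human astrocytes are larger.
4. Filter the existing mask by that size in Analyze Particles, allowing any circularity and showing Masks. This is the essential step, as it isolates the focal response. Skip watershed and hole filling, which fragment or enlarge aggregates.
5. Sum areas across each donor's sections, and express both positive and retained area as percentages of region area. Report the pair for every subregion, since either alone is incomplete.
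6. View the masks over both stains and test adjacent settings. Mouse findings are mixed, so the pattern needs verifying in human tissue.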